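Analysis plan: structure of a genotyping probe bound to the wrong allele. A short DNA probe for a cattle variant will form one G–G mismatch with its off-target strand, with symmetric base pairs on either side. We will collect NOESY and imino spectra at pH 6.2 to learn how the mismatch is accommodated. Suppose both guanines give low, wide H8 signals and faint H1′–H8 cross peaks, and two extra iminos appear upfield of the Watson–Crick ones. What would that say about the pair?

That result would not establish two anti guanines joined by two imino hydrogen bonds. The width of the H8 signals is the deciding observation, because faint NOEs indicate mainly anti only when H8 and H1′ are sharp and fully intense.

The same pattern is known in short DNA and RNA duplexes at pH 5.4. It probably reflects a Hoogsteen pair in which the guanines trade syn and anti positions, leaving the anti imino bonded and the syn imino facing solvent. We will treat that as a possibility to check for our sequence and pH.

We will first follow the imino and aromatic signals of the unmodified duplex over several temperatures well below its melting transition. At the temperature giving the narrowest H8 lines, we will acquire a short-mixing NOESY. Sharpening or splitting, together with an H1′–H8 NOE clearly stronger than those of the Watson–Crick guanines, will show that exchange had masked a syn base.

Lines that remain wide will count as inconclusive. Our first follow-up will then be a duplex with N1-methylguanosine at one mismatch position, intended to hold a single orientation. We will examine it for the downfield C8 shift of syn guanine in 15 mM sodium phosphate, 25 mM NaCl and 0.1 mM EDTA at pH 5.4.

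Since the methyl might create the syn state, we will overlay modified and unmodified imino spectra recorded in that buffer at 10°C. One imino will necessarily vanish, as the methyl takes its place. If the rest barely change, that will support capture of a pre-existing state. If many change, we will not rely on the analogue. We will also compare the unmodified spectra at both pH values before carrying the assignment back to pH 6.2.

On the supposed result, we will leave out anti restraints, assign no hydrogen bond from visibility alone, and test the exchanging Hoogsteen model first.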